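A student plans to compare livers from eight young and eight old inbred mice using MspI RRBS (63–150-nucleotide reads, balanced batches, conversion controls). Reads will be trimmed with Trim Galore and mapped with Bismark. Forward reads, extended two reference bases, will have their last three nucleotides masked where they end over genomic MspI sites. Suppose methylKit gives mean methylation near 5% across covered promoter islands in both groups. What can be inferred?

The first thing I would check is end repair, which fills MspI overhangs with unmethylated cytosine. Library fragments are roughly 40–220 bases long, so many of your reads will reach that artificial position. If it supplied one in ten CpG calls, a true 5% would read as 4.5%. Even uncorrected, it could not make heavily methylated islands look unmethylated, and your masking removes it from forward reads. If you sequence paired ends, also clip the first two bases of read two.

Incomplete conversion pushes the other way. A typical failure rate of roughly 0.5% would contribute about a tenth of your signal, and a difference between groups should be much smaller with balanced batches. Your conversion controls will show this directly.

The more relevant limit is averaging. If 200 of roughly 10,000 covered islands gained ten percentage points with age, the overall mean would rise only 0.2 points. Both groups would still be near 5%.

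Provided conversion passes, you can infer that the covered promoter islands are largely unmethylated in both young and old liver, as expected biologically, with no large overall shift. That leaves room for changes at individual islands and says little about enhancers, repeats or other poorly covered DNA. To look for local ageing effects, compare islands covered in both groups in methylKit, with overdispersion correction.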